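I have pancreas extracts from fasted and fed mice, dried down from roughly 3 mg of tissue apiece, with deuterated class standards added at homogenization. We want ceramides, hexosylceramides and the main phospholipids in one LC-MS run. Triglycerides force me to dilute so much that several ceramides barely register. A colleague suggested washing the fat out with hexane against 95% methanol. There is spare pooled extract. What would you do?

Use the hexane, but cut the water to 2% and measure it carefully. Ceramides do not stay with the phospholipids as water rises. Compared with anhydrous methanol, your colleague's mixture would forfeit more than half their signal, short chains included. At 2% you give up roughly a quarter, remove most triglycerides and cholesteryl esters, and keep your other targets. Omitting water altogether lets noticeable fat through.

Give each extract 2 mL of hexane and 1 mL of the 98% methanol. After three 30-second vortexes and five minutes of centrifugation, put the upper layer aside. Dry the lower one at 30°C under nitrogen and reconstitute it more concentrated than before, which can outweigh the loss.

Try your pool first, in triplicate at 0%, 2% and 5% water. Calculate each class's methanol amount divided by the total in both layers, correcting for dilution and response, and check that the standards agree. Pick the driest mixture that removes enough triglyceride. If ceramides remain weak, back-extract the hexane with fresh methanol phase and recheck fat carryover. Avoid extra hexane washes.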